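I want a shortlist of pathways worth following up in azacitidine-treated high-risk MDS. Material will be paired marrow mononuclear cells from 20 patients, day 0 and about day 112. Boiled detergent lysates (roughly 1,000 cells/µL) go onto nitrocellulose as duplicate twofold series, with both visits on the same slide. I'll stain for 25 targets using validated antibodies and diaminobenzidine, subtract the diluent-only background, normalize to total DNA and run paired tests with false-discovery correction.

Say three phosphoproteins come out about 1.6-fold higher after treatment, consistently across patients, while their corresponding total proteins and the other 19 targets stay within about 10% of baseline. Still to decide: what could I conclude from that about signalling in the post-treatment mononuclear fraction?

Let's start with what cancels. Both visits share a slide, and when we divide each phosphoprotein by its total protein, the DNA normalization drops out. With totals within 10% of baseline, we still have roughly 1.45 to 1.8 times as much phosphosignal per unit protein, so loading can't explain it.

Could the lysate itself make brown product? Marrow contains myeloperoxidase and haem, and a diluent spot wouldn't capture their contribution. But boiling in detergent largely destroys the enzyme activity, and any remaining background would have to rise by 60% of the baseline phosphosignal while barely moving 22 other targets. That is unlikely unless these three are by far our faintest stains, in which case a slide without primary antibody would settle it.

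Next we have handling, since phosphorylation can shift during separation while total protein stays put. Ordinary variation in delays would mostly add scatter. To get a consistent rise across 20 patients, we would need a systematic difference, such as thawed baseline cells against fresh follow-up cells, and nothing in the plan suggests one.

Finally, which cells are in the tube? After about four cycles, blasts may have given way to lymphocytes or maturing cells with different signalling. The flat panel argues somewhat against a wholesale change, though widely expressed proteins could hide one. That would affect why the fraction's average rose, but the rise would still be real.

We could therefore conclude that the post-treatment mononuclear fraction has selectively higher phosphorylation at these three sites, by about 1.6-fold, without a matching increase in protein abundance. Their pathways belong on the shortlist, with the direction of activity depending on whether each site is activating or inhibitory. Phospho-flow with blast and lineage gates would then show which cells carry the change, while attributing it directly to azacitidine would need further evidence.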